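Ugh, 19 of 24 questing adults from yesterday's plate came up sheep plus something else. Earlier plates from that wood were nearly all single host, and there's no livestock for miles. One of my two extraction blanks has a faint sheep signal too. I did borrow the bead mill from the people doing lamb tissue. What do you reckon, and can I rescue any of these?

It's almost certainly lamb carryover from the bead mill or the kit that came with it. A sheep signal in 19 ticks and a blank is hard to explain otherwise, and the clean blank doesn't clear you, because contamination is patchy. Less likely, a shared reagent or pipette picked it up.

To confirm, swab the mill holders and any reused jars or beads before cleaning. Extract the swabs alongside a few milled buffer blanks and a few unmilled ones, and include no-template controls in the PCR. Sheep only in the swabs and milled blanks points to the mill, in both sets of blanks to extraction reagents or handling, and in the no-template controls to PCR setup.

You can probably rescue most of the other host calls. Treat sheep as uninterpretable across the whole batch, repeat the PCR, and keep hosts that reproduce and are absent from the blanks. Be wary of deer, goat or cattle calls, since sheep DNA can cross-react, and confirm those by sequencing a species-specific product. With universal primers, sheep may also have swamped weak hosts, so host-specific qPCR is your best way to recover them. The five ticks without a mixed call need the same checks. Don't subtract the blank's signal, as the dose will differ between tubes.

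Re-extracting the homogenate won't help, because the sheep DNA is already in it, but any unmilled tick halves are worth extracting afresh. Otherwise, flag the batch and run your analysis with and without it. If the calls won't repeat, leave it out of the host proportions. The extracts should still be fine for tick identification and Borrelia screening.

Next time, use disposable pestles, or new beads in screw-cap tubes with O-rings. Clean the holders with fresh 0.5% hypochlorite for ten minutes if the material allows, then rinse well, since ethanol won't destroy DNA. Wipe the tubes and change gloves before opening them, and mill one blank for every eight or so ticks.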